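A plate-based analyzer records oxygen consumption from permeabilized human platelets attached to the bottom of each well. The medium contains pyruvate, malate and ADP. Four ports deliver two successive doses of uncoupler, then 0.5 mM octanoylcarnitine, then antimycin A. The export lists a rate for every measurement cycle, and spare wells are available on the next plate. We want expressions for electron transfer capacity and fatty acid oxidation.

Each reading is respiratory flux plus a residual, R, measured after antimycin. With optimal uncoupler, the reading is therefore B = E + R, where E is capacity on the supplied substrates.

Treating the next reading, A, as maximal assumes that added fuel never reduces flux. In uncoupled platelets on NADH-linked substrates, however, octanoylcarnitine can remove a fraction f, giving A = (1 − f)E + R. Rearranging gives:

E = B − R

f = 1 − (A − R)/(B − R)

Using A − R thus understates capacity by fE. Take E before the injection or from octanoylcarnitine-free wells, including glutamate and succinate if you want combined-pathway capacity. Evidence for the loss is limited to example traces, so no standard f exists. Estimate it from adjacent cycles, with vehicle wells to reveal drift.

Since A − B reflects a net change in an already fuelled system, it cannot isolate fatty acid oxidation. That requires separate, coupled wells. Record M with ADP and 0.1 mM malate, inject octanoylcarnitine followed by cytochrome c, and record C. Both contain the same residual, so fatty acid oxidation equals C − M.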